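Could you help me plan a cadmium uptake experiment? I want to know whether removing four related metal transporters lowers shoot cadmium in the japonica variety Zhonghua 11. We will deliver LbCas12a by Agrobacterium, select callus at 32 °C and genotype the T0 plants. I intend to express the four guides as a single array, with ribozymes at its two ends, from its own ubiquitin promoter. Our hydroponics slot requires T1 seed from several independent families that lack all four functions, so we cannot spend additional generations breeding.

Your schedule depends on getting T0 parents that are biallelic at all four genes. Any working allele will segregate among the seedlings and could make the transporters look less important than they are. The main thing I would change is the guide cassette. Cas12a does process arrays, but one with only end ribozymes can edit poorly, even under its own ubiquitin promoter.

1. Build a version in which each crRNA has a hammerhead ribozyme before it and an HDV ribozyme after it. Link the four units by Golden Gate under maize ubiquitin, separate from the nuclease. The construct is bigger, but in your kind of system it delivers nearly complete biallelic editing at four targets.
2. Build your intended array too, with exactly the same spacers. Experience differs between labs, and the ranking can shift with the guides, so you need to see it with yours.
3. Transform both at the same time under the same conditions, which avoids spending an extra generation on the comparison. Aim for 30–60 independent lines from each, because a handful can mislead.
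4. Genotype every target and confirm by sequencing. Judge each construct by its fraction of lines biallelic at all four sites.
5. Should both be poor, test the guides one at a time and check the nuclease and culture temperature before transforming more callus.
6. Choose several independent parents whose eight alleles are all predicted to destroy function. A confirmed plant is equally usable whichever construct made it.
7. Self those parents and verify the T1 genotypes. Measure shoot cadmium alongside unedited controls, treating each family as an independent test of the knockout.

For any further parents, use the per-guide ribozyme construct if it clearly wins at step 4. If your original array equals or beats it, continue with the array.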